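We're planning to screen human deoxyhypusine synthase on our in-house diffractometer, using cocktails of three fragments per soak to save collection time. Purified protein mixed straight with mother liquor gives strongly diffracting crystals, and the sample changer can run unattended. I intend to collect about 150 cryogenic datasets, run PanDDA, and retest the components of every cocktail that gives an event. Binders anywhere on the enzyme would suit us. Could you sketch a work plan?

A retest list drawn from those crystals would be full of cocktails in which nothing binds. Without NAD, this enzyme's NAD-binding loops are disordered, even though the crystals diffract well. False events swamp PanDDA, mostly from those loops and partly from the N-terminus. Pooling fragments or collecting in-house leaves that disorder in place, so the plan begins with new crystals.

1. Add 5 mM NAD to protein at 20 mg/mL, and mix it 1:1 with mother liquor. Growing the crystals with NAD orders the loops and makes the screen interpretable.
2. Build a search model from this form, including everything the density supports.
3. Soak the cocktails for 24 hours at a final 10% DMSO, and flash-cool two crystals for each.
4. Run PanDDA, inspect the event maps, and retest the components of convincing cocktails singly.

NAD will occupy its own pocket, but fragments can still bind in the remainder of the active site and the entrance tunnel. Since you have no particular need for that pocket, put NAD in the next trays you set.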